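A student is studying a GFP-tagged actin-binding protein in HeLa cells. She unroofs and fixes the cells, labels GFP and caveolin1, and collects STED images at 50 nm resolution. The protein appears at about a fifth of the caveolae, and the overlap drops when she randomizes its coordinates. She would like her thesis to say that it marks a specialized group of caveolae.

**Question 1. Why is her conclusion premature?**

Caveolae commonly sit against clathrin-coated structures, and protein on a coat's rim can blur into the caveola next door. Randomization breaks up these neighbors, so even a clathrin protein can beat chance. A uniform membrane marker would miss the problem too. Either kind of protein could cover a fifth of caveolae.

**Question 2. What should she measure instead?**

She should image GFP, caveolin1, and clathrin heavy chain together. For every caveola, she records whether GFP exceeds background within about 75 nm of the center. She then divides positive caveolae by total caveolae, separately for those near and far from clathrin. A boundary 100–150 nm from the clathrin edge is a sensible but untested start, so she should try others. Parallel cavin1 and dynamin2 samples provide caveolar and clathrin-associated references, respectively.

**Question 3. Which outcome would support her claim?**

The signal must follow caveolae, remain at those far from clathrin, and exceed both chance and dynamin2. Overlap confined to clathrin's neighbors leaves her claim unproven.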